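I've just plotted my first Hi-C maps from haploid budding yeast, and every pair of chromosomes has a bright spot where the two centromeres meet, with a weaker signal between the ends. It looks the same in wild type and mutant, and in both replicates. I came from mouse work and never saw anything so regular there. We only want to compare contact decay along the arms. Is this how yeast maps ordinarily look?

That is how they ordinarily look. You're seeing the Rabl configuration: the centromeres cluster near the spindle pole body, while the telomeres gather more loosely at the nuclear envelope.

For your comparison, calculate contact decay within each arm, leaving out pairs that span a centromere. I'd trim about 20 to 40 kb next to centromeres and telomeres, split chromosome XII at the rDNA, and use the same masks throughout. Plot the normalised curves and their slopes for each replicate separately. If the mutant differs, check its cell cycle profile, since cohesin boosts contacts at around 10 to 30 kb after replication.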